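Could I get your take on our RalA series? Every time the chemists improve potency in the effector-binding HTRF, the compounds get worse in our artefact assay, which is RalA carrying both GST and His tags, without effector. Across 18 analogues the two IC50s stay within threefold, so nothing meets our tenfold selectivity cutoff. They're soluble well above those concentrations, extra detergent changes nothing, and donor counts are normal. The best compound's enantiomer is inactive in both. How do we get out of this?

Your compounds may well be real RalA binders. Because that control contains RalA, one binding event could lower both signals, which fits the inactive enantiomer and tracking SAR. The mechanism is uncertain: binding might shift tag geometry, antibody access or signal between GST-dimerised molecules. I'd drop the tenfold cutoff against this control and keep the series while you check.

1. Run the enantiomer pair and a few analogues against His-tagged GST, at the same concentration as your dual-tagged RalA to keep dimerisation comparable, with identical detection reagents and buffer. Flat curves support RalA binding without proving it, and this becomes your counter-screen.
2. If they inhibit that too at similar concentrations, suspect binding to GST or a detection antibody, and change the tags.
3. Confirm binding by SPR, thermophoresis or ITC on GST-free RalA, comparing GDP and GTP-analogue states. Affinity should track HTRF potency.

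Finally, check effector displacement with a RalBP1 pull-down, since the same tag effect could also explain your primary signal.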